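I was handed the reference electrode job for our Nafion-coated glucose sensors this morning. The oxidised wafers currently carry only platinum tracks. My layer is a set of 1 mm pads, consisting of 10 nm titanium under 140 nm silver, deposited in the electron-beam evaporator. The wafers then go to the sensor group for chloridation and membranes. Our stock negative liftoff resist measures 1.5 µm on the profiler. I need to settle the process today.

I will use the stock 1.5 µm resist and run an ordinary metal liftoff. It is ten times the height of the 150 nm stack, which is ample.

Millimetre pads on a Nafion sensor do remind me of the case for 15–20 µm resist. That case arises when the Nafion itself is spun into the openings. Its wet thickness is the dry thickness over the solids volume fraction, so 150 nm at 0.3% means about 50 µm of liquid. Shallow walls can stay submerged while it dries, which probably encourages a sheet joining the pads to the waste.

My layer comes from the evaporator. The atoms condense directly as a solid, so no liquid ever covers the resist. The membranes go on after my resist is gone. Going thicker would only add baking, exposure and development time. What I need is an undercut that keeps the sidewalls free of metal.

My run will go in this order.

1. I will clean and dry the wafers, then spin and soft-bake the resist on its standard programme.
2. I will align, expose, post-bake and develop, checking that the openings are clear and undercut.
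3. I will give them a brief oxygen plasma descum, so that residue does not weaken adhesion.
4. I will evaporate 10 nm of titanium and 140 nm of silver at normal incidence, without breaking vacuum or overheating the resist.
5. I will soak the wafers in a silver-compatible remover with gentle agitation, rinse in fresh solvent and isopropanol, and dry with nitrogen.
6. I will look for missing pads and metal flakes, and measure a few step heights.

One wafer will go through ahead of the others, as usual. If it shows fences along the pad edges, I will check the undercut and deposition angle. There is no need to order a different resist.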